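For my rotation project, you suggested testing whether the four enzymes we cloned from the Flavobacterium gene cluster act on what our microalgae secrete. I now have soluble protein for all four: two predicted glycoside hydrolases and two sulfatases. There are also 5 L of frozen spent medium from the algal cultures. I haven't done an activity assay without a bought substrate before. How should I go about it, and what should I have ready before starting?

Start by turning the medium into a concentrated substrate, since it is probably too dilute and salty to use directly. Thaw 1 L, spin out debris, concentrate about 50-fold on a 10 kDa membrane, dialyse against water and freeze-dry. Measure carbohydrate with phenol-sulfuric acid, aiming for at least 10 mg.

Fractionate another litre, filtered, on an anion exchange column with NaCl steps from 0.5 to 2.5 M, and desalt each sugar-containing fraction. Concentration and dialysis retain other polymers, which can completely block enzymes that degrade diatom sulfated mannan. Yours may be unaffected, so test both crude material and fractions. A negative on crude material alone is inconclusive.

Have ready PAHBAH reagent for reducing sugars, glucose standards, a barium-gelatin sulfate assay and enzymes exchanged into assay buffer. Avoid phosphate and sulfate, which can inhibit sulfatases. Check their activity on 4-nitrophenyl sulfate, although some carbohydrate sulfatases ignore it.

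Set up triplicate 100 µL reactions with 2 mg/mL polysaccharide and 1 µM enzyme in 25 mM HEPES pH 7.5, 200 mM NaCl and 2 mM calcium chloride. Incubate at 25 °C, sampling at zero, two and 24 hours. Test each enzyme alone and all four together, because the hydrolases may need sulfate removed first. Include substrate-only, enzyme-only and boiled-enzyme controls, plus a known pair such as laminarin and laminarinase.

If the mixture works, omit one enzyme at a time. If nothing happens even with the fractions, look for subtle cleavage by carbohydrate PAGE, measure sulfate by ion chromatography, and try the Flavobacterium's lysate to see whether you are missing an enzyme. Sulfatases often mature poorly in E. coli, so coexpress a formylglycine-generating enzyme before calling them inactive.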